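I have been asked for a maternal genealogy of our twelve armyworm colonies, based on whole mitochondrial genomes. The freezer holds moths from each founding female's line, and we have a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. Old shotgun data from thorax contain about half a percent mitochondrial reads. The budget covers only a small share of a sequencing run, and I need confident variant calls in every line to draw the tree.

The tree depends on coverage, so I must enrich first. My instinct is to clear nuclei at 1,000 × g and sequence the next pellet. In moth thorax, though, plenty of nuclear DNA survives that spin. A following 6,000 × g pellet is likely to be no richer in mitochondrial DNA than whole tissue, and may be poorer. I should use that spin to remove nuclear material and recover mitochondria from the liquid above it.

1. I will homogenize three thoraces per maternal line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, reserving a little. Every spin will last 10 minutes at 4 °C.
2. I will clear cuticle and debris at 1,000 × g.
3. Using spare moths first, I will split the cleared liquid and spin portions at 2,000, 4,000, 6,000 and 8,000 × g. Each supernatant then goes into a new tube at 13,000 × g. Too gentle a middle spin separates poorly, while too hard a spin takes mitochondria down too.
4. I will assay both pellets and the homogenate for a mitochondrial gene and a single-copy nuclear gene. With ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment is E = 2^(ΔCt of fraction − ΔCt of homogenate).
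5. I will process all lines at the middle force giving the best final enrichment with enough library DNA, probably near 6,000 × g, and **extract from the 13,000 × g pellets**.
6. From the baseline read fraction p, I will predict a mitochondrial share of Ep/(1 − p + Ep), then sequence a pilot. qPCR can overpromise, and I should budget for roughly a quarter of reads being useful.

The evidence for these forces is narrow, and the middle pellet's depletion is uncertain, so my own homogenate control matters. Once the pilot confirms adequate depth, I can pool libraries, call variants and build the tree.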